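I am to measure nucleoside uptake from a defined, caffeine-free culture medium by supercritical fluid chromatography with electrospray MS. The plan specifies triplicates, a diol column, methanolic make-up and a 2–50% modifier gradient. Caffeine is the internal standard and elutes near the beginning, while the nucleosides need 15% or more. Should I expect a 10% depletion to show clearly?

The obvious worry is caffeine already in the samples, but this medium contains none. What bothers me more is that my yardstick is read in one part of the run and my targets in another. If the yardstick alone changes, the quotient changes anyway. Gene editors meet this when the proportion of exact edits rises merely because faulty edits become rarer.

Here, caffeine arrives in mobile phase that is mostly CO2. On a diol column its area can then scatter by around 15%, probably from spray pulsing, with make-up running and retention looking perfect. High readings would exaggerate uptake and low ones would hide it. With triplicates, I could easily miss a 10% depletion.

So I won't start low just to retain caffeine. I'll try 11%, a few points short of the first nucleoside. I don't know how much that will help, so I'll run six injections of spiked medium at both starts and compare raw areas and ratios, checking resolution too. If caffeine lands in the solvent front, or dividing by it still adds noise, I'll switch to a labelled nucleoside.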